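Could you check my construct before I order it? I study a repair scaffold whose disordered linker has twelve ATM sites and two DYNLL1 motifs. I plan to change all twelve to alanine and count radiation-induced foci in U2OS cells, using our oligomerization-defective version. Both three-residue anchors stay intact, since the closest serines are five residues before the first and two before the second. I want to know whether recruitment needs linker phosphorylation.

Change only ten. DYNLL1 grips roughly eight residues, so an alanine five positions upstream can weaken binding, and defects at two motifs can accumulate. Without oligomerization, that alone could abolish foci.

Protect each anchor, at least five preceding residues and a small downstream margin. Mutate the two retained serines in separate constructs, singly and together. Compare binding and foci with the parent and an anchor-disabled control, all oligomerization-defective. These boundaries rest on limited evidence, so measure binding throughout. If both readouts fall, you cannot yet blame phosphorylation. Normal foci in the main construct clear only those ten sites.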